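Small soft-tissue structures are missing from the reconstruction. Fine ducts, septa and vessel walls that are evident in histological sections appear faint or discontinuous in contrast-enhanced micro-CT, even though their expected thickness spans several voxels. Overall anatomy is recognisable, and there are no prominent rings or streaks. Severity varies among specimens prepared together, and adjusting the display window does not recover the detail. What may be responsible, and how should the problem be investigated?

The likeliest cause is insufficient or uneven staining, followed by slight specimen movement. Both vary within a batch and can erase thin structures without obvious artefacts. Inadequate true resolution may contribute, since a wall several voxels thick can still be lost to focal spot blur, noise or smoothing.

Start with the existing data, comparing good and poor specimens. Detail that fades with depth, or is worst in larger samples, suggests incomplete penetration. Sharp outlines with uniformly faint walls suggest the stain isn't distinguishing them from their surroundings. Blurred tissue edges beside a sharp container indicate movement or deformation, whereas a blurred container implicates drift, alignment or resolution. Compare first and last projections at an equivalent angle, then recheck the centre of rotation and reconstruct without binning or smoothing.

The most useful experiment is to take several short, consecutive scans of one poor specimen. If structures shift between them, or look sharper than in the long scan, motion is responsible. Equilibrate the tissue in its mounting medium, support it in 1 to 1.5% agarose in a sealed tube, and allow an hour or two to settle. Register and average short scans, and reduce dose and heating if deformation occurs only with the beam on. In long submicron scans close to the source, radiant heat can blur and deform single-cell walls, so check whether a few layers of reflective Mylar around the tube sharpen them.

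If the tissue is stable, trim it and double the staining time, using fresh solution and agitation. Buffered Lugol's at about 1% iodine is a reasonable general stain, while 0.3 to 1% phosphotungstic acid often shows collagenous walls and septa better but penetrates slowly. Standardise rinsing and the delay before scanning, because iodine washes out. If well-stained tissue still lacks detail, scan a small piece at half the voxel size, with a suitably small focal spot and more exposure.

Finally, section a scanned specimen and match it to the CT plane. Intact structures confirm an imaging limitation, for which phase-contrast CT is the next option. Collapsed or torn ones point back to fixation, shrinkage or damage during the scan.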